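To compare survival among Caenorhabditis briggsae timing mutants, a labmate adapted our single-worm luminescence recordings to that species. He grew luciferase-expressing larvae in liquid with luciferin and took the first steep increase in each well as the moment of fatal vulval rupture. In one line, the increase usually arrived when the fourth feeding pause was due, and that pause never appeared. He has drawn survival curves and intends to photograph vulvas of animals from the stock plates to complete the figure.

These curves may count living worms as dead. In C. elegans, an increase that replaces a molting pause can accompany failure to shed the cuticle lining the pharynx. That link rests on endpoint microscopy of lin-28; lin-46 mutants, and the source of the extra light is unknown, so it needs testing directly in C. briggsae.

The planned photographs would not test it. They leave out the head, and a defect that develops in liquid may be absent on stock plates.

He should stop a fresh run after the increases and mount worms from identified wells, including worms of that line with ordinary traces. Using differential interference contrast, he should inspect both mouth and vulva. Old cuticle anchored through the mouth plug, possibly pulling out part of the pharynx, identifies failed shedding. Extruded vulval tissue identifies rupture. Retained late-stage embryos would argue against death at the increase.

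Confirmed shedding failures should be reported as defective fourth molts under the stated culture conditions. Their death times need separate evidence before they enter a survival curve.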